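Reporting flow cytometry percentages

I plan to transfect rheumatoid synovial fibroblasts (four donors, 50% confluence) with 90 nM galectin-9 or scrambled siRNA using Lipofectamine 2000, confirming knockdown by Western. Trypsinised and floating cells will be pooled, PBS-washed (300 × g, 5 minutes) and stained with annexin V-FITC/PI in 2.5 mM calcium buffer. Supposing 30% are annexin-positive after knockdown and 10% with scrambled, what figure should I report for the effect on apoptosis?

Annexin V reports accessible phosphatidylserine in the presence of calcium. That lipid is exposed on apoptotic cells, but it can also be reached in any cell with a broken membrane, so lipofection and trypsinisation could contribute signal. Both arms receive the same lipid, RNA dose and harvest, however. If galectin-9 knockdown had no effect on survival, both should read near 10%, a figure that already includes handling damage. To explain 30%, handling would have to add twice the entire control background in one arm alone, which is unlikely with matched processing. Signal is also unlikely to be hidden, since floating cells are retained, the wash removes trypsin and any EDTA, and 2.5 mM calcium supports binding.

A second question is whether the extra positive cells are apoptotic. Annexin-positive, PI-negative cells indicate early apoptosis, whereas double-positive cells may be late apoptotic or necrotic. The interpretation would need softening to cell death if nearly all the excess were double-positive. Nothing given suggests that, and the planned PI stain will show it directly.

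Finally, a scrambled control does not reproduce sequence-specific off-target toxicity, which is possible at 90 nM and is not excluded by the Western. This leaves the measured difference intact, although a second siRNA would strengthen its attribution to galectin-9.

The figure to report is an increase of 20 percentage points in annexin V-positive cells, from 10% with scrambled siRNA to 30% with galectin-9 siRNA. This can also be described as threefold, but should not be called a 20% increase. It should be given as the mean of the four within-donor differences with its confidence interval, with the PI-negative and PI-positive fractions alongside, and it can reasonably be read as increased apoptosis after knockdown.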